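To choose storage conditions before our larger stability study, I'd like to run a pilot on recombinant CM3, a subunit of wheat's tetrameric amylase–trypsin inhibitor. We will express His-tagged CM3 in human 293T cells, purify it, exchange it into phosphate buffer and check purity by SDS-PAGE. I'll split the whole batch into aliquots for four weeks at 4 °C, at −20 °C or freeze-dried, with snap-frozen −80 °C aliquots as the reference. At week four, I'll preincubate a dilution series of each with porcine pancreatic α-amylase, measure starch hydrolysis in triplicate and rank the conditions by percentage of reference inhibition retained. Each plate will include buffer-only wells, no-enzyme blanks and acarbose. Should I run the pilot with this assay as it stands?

I'm ranking by percentage of reference inhibition, so I need storage to be what separates the samples, and I need the reference to inhibit measurably.

One batch in one buffer removes preparation differences. Phosphate can shift pH on freezing, and freeze-drying can cost soluble protein, but those losses belong to the conditions being tested. The dilution series guards against saturation, and the blanks cover background signal.

That leaves the reference. Will CM3 alone inhibit porcine amylase? In wheat it works within a tetramer alongside different CM subunits, and strong inhibition depends on that assembly. The 293T cells won't supply those partners. They may form the disulfides correctly, but even well-folded CM3 could be weak or inactive by itself, and I have no stated activity for this tagged preparation.

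Would the controls settle that? SDS-PAGE shows purity, and acarbose shows that the enzyme can be inhibited by a small molecule. Both could look perfect while every CM3 well matches buffer. I'd then be dividing noise by noise, unable to distinguish intact from damaged protein, and I'd find out after four weeks with the whole batch committed. Testing fresh material would answer this in about a day.

So I wouldn't run it as it stands. Before aliquoting, I'd test a fresh CM3 dilution series against porcine amylase, with matched buffer and acarbose, up to the highest concentration the stored aliquots could supply. If inhibition is dose-dependent and large enough to resolve a partial loss, I'd proceed with the planned assay. If it isn't, I'd rank the conditions by recovery of soluble, unaggregated CM3 on size-exclusion chromatography, and describe the result as physical stability only.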